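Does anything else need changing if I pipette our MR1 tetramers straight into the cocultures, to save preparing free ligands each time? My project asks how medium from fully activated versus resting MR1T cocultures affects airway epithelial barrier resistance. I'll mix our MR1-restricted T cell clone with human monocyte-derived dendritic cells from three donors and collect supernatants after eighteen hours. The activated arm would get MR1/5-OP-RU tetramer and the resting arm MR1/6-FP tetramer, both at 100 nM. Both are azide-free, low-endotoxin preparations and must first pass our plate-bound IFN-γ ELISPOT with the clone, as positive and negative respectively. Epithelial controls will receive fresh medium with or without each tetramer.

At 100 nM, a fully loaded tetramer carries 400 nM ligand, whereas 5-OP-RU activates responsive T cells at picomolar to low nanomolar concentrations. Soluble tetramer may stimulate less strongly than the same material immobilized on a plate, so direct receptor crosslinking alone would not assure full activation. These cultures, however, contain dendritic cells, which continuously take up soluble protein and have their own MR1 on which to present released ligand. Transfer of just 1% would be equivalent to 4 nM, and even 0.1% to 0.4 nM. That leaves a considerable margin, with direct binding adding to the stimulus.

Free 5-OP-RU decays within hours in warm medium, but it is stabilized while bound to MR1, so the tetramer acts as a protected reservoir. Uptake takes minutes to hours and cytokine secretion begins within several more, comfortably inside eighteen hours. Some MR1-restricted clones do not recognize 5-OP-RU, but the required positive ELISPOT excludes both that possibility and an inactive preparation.

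Does the negative result carry over as well? The generous margin in the activated arm is a liability in the resting one, where even a trace of stimulatory material could matter. The plate assay omits uptake by dendritic cells, and the epithelial controls contain no T cells, so neither shows that this coculture rests. Argument cannot decide whether it does.

Experimental results indicate that MR1/6-FP tetramer that is silent on a plate can activate a clone when given to dendritic cells at high concentration. The evidence is thin and the cause unknown, but if it happened here, the barrier experiment would compare two activated media.

The dose therefore needs validating before any supernatants are made. Titrate both tetramers in tenfold steps from 100 nM to 0.01 pM with each donor's dendritic cells, and measure IFN-γ at eighteen hours against cocultures given no reagent. The low end is an empirical choice, as dendritic cells can support responses below 1 pM. Use the lowest matched dose at which 5-OP-RU reaches its plateau, provided that 6-FP remains at the reagent-free baseline there.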